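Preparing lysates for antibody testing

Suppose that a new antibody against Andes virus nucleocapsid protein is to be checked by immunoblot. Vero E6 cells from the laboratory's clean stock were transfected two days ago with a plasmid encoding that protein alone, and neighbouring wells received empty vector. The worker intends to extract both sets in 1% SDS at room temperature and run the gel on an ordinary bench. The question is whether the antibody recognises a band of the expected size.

When cells harbour live hantavirus, dissolving them in unheated SDS can leave infectivity behind, and the treatment must be proved on infected cells before anything leaves containment. These cultures, however, express a single viral protein from a plasmid and cannot make virus. There is no hantavirus to inactivate, so the ordinary procedure is correct. Lyse the cells as intended, shear the DNA, and load equal amounts of protein in sample buffer. After transfer and probing, look for a band near 50 kDa that is absent from the empty-vector lane.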